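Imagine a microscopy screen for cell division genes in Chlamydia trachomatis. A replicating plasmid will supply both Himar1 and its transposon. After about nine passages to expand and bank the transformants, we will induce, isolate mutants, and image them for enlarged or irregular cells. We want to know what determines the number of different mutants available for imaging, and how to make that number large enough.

Each independent mutant begins with an insertion in a living bacterium. Let N be the number of viable plasmid carriers at induction, and p the chance that one yields a recoverable insertion. The expected number of mutants is about M = N × p, before allowing for repeated hits at a site.

Those carriers descend from N0 starting transformants. If their numbers change by an average factor g per passage, then after nine passages M = N0 × g^9 × p.

Choosing the most active enzyme attends only to p, which enters once. But the enzyme also affects g, which enters nine times. In one or more C. trachomatis strains, transformants with C9 (Q131R plus E137K) and its transposon on a replicating plasmid are gone after about four to six passages under selection, even when never induced. N is then zero, and no value of p can compensate. With E137K alone, transformants expand and produce insertions, so both terms are positive. How much p is sacrificed in Chlamydia is not known, which is why it should be measured in a pilot.

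The procedure follows from securing N before estimating p.

1. Build E137K, with the native glutamine at 131, under the tet promoter plus riboswitch A.
2. Estimate g by counting inclusions through nine uninduced passages of a few independent transformants, allowing for dilution. Run a healthy empty-vector control alongside. Select for the backbone marker, because N counts plasmid carriers.
3. Accept lines that expand like the control. If they shrink while it grows, substitute a weaker enzyme and repeat.
4. At 24 hours post-infection, give a pilot culture 2 mM theophylline and 10 ng/ml anhydrotetracycline. Confirm that it contains more distinct chromosomal insertions than an uninduced partner.
5. Divide the number of mutants wanted by the yield per culture, and add a margin for duplicates.

Induce that many cultures of the stable E137K line, and take their mutants to the microscope.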